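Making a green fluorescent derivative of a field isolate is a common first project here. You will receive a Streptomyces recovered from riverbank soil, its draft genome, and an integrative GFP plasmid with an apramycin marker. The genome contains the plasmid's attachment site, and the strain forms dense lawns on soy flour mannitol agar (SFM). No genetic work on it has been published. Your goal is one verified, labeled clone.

Compare mating agars before adjusting anything else. SFM can give good lawns but no exconjugants where casein starch agar gives plenty. The cause is unknown and its generality uncertain, so test both.

1. Make casein starch agar with 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter (pH 7).

2. Grow the isolate on this, SFM and ISP4 for seven days at 30, 35 and 40 °C. Harvest the best sporulating culture, remembering that sporulation may not predict mating success.

3. Prepare mating plates of **both SFM and casein starch agar**, plus any better sporulation medium, all with 10 mM MgCl₂.

4. Use two donors. Nonmethylating ET12567/pUZ8002 evades restriction of methylated DNA, while S17-1 can be over tenfold more productive where that barrier is absent.

5. Start germination with ten minutes at 50 °C, followed by two hours in 37 °C broth. Combine 10⁷ and 10⁸ spores separately with 10⁷–10⁸ washed donors, because a large donor excess can depress yield. Plasmid-free donor controls on each agar should give no resistant colonies.

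6. Mate for 14–20 hours at 30 °C. Overlay with nalidixic acid to suppress donors and apramycin to select. Try 50 µg/mL each over the whole plate volume, after checking your isolate's sensitivity.

7. Hold plates for ten days or longer. Move creamy, shiny or bald colonies to selective agar without added magnesium or calcium, since these salts can reversibly make exconjugants resemble contaminants.

8. Record counts and frequency (exconjugants divided by recipient colony-forming units). Choose by count, since fewer spores can raise frequency while giving fewer clones.

9. If spores disappoint, use unheated, homogenized young mycelium with 60 mM CaCl₂, which may suit mycelium better than magnesium.

10. Prove integration by amplifying both junctions and showing that the empty attachment site is gone. Image beside the wild type, because hyphae can autofluoresce.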